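Eight residues of linker can be too few. I've been reading about mapping a protein's DNA sites by tethering a nuclease to it. A fusion that cuts well on a 33-residue tether may cut nothing on a short one, probably because the nuclease can't reach the DNA. The map then suggests that nothing binds.

Foamy virus counts have a similar gap. Indicator cells light up only when the virus makes its activator, Tas, yet most infected cells can lack Tas activity, probably because their viral genomes are silent or defective. An independently driven marker reveals them.

Both methods report an event only if something further happens, so both undercount.

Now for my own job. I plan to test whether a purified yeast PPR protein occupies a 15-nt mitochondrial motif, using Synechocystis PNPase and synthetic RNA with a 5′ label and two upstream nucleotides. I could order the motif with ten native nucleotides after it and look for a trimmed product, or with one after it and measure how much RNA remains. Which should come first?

The trimmed product is appealing, but it too depends on something further. Occupancy is my equivalent of DNA binding or infection. Stopping an enzyme already in motion is my equivalent of reaching the DNA or making Tas. Given ten nucleotides to start on, PNPase might chew through the site, probably evicting the protein, and I'd reject a real motif. The linker story would suggest adding length, but here extra length is the suspect: an 8-nt tail is apparently enough to defeat one yeast PPR protein.

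So I'll start with the one-nucleotide version, bearing a 3′ hydroxyl, and score full-length survival against a protein-only lane. Real protection may be partial, but should rise with dose and disappear with BSA or a nonbinding RNA. Since labs disagree about the tail effect, I'll then check the longer version alongside it. Boundary mapping gets a separate experiment, trying the exonuclease Dis3 with about 9 nt upstream and 12 downstream.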